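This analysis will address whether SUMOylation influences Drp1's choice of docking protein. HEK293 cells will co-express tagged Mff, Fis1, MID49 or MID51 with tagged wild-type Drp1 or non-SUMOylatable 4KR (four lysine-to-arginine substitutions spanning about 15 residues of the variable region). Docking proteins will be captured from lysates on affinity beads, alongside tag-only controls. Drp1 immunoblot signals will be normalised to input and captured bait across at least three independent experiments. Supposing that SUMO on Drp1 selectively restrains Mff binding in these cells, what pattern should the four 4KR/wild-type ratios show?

Your comparison depends on wild-type Drp1 carrying enough SUMO for its loss to show. Usually only a small fraction of a target is modified at once, and SUMO proteases remove more after lysis. If, for illustration, 5% were modified and only those molecules were excluded from Mff, the ratio would be about 1.05. However, Drp1 binds Mff as an oligomer, so one modified subunit could affect several others, and the complexes form in living cells where SUMO cycles on and off. A restraint that matters in these cells could therefore give a larger difference than that arithmetic suggests. This makes the size uncertain without changing the direction. Cold, rapid lysis with about 20 mM N-ethylmaleimide would help preserve the modification.

The substitutions could also affect binding directly, since the variable region helps regulate assembly and Mff engagement. But arginine preserves the charge, and this region is largely disordered, so a structural effect large enough to cancel or reverse the result seems unlikely. It matters more when you come to attribute an increase to SUMO. Depleting SENP3 should then reduce wild-type binding while sparing 4KR.

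Finally, Fis1 generally binds mammalian Drp1 weakly. If its signal barely exceeds the tag-only control, its ratio will be uninformative, but your design will reveal that, and it won't affect the other three.

On your supposition, the normalised 4KR/wild-type ratio should be above 1 for Mff and close to 1 for Fis1, MID49 and MID51, wherever binding is measurable. The Mff increase may be modest. The other ratios needn't fall in compensation, because each bait is tested separately with overexpressed Drp1. The evidence for selectivity will be that the Mff ratio exceeds the other three when you compare them directly.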